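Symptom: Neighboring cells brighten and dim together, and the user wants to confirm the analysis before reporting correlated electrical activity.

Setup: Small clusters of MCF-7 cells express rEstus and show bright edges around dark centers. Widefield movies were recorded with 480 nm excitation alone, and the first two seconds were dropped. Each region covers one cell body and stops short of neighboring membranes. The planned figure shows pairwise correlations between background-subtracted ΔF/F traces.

Action: Keep the cell-body regions. They cause trouble when F480/F400 is converted to millivolts, because sensor inside the cell can shine at 400 nm while staying almost invisible at 480 nm, making the cell seem depolarized. That measurement requires plasma membrane pixels only.

These movies use only 480 nm excitation and report relative changes, so there is no 400 nm denominator to inflate. Calculate (F − F0)/F0, with F0 as each cell's baseline, and correlate the traces as planned, continuing to exclude adjacent membranes.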